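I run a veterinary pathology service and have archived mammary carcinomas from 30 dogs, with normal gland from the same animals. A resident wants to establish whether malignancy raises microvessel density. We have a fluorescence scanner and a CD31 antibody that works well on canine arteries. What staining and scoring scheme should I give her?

The customary CD31 count may overlook vessels mainly in your controls. In human breast, most lobular capillaries can carry CD36 with no detectable CD31 or von Willebrand factor, while carcinoma vessels carry CD31 and little CD36. Findings vary among laboratories, and dogs may differ, so have her pilot both tissues.

She should co-stain with canine-validated CD36 and CD31 antibodies, exclude adipocytes and macrophages, and verify CD36-only profiles by laminin sheaths and luminal red cells. If they prove vascular, she should score every vessel with either label once per unit area in both tissues.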